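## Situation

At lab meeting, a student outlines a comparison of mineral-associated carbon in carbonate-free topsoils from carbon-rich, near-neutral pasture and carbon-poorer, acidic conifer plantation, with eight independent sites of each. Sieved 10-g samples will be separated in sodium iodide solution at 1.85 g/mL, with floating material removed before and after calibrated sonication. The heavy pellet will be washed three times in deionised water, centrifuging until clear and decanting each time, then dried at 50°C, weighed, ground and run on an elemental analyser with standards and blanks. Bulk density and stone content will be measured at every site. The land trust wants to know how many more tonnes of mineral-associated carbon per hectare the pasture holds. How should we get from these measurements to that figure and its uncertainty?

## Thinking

Start from what the analyser sees, which is carbon still in the pellet after the last decanting. Your figure equals mineral-associated carbon only if that carbon stays with the minerals throughout, or if both soils lose the same amount.

Leftover sodium iodide would dilute the carbon concentration, but it raises pellet mass correspondingly, so it cancels when you multiply them. Carbonate is absent, calibrated sonication limits trapped plant debris, and centrifuging until clear should retain most clay.

A clear liquid can still contain dissolved carbon, however. Concentrated sodium displaces the calcium that helps bind organic matter to clay, and deionised water then lowers the ionic strength, favouring release of that organic matter. From general soil chemistry, I would expect calcium bridging to matter more in the near-neutral pasture, and stronger iron and aluminium binding in the acidic plantation. The pasture could therefore lose more down the sink, shrinking the difference. Even equal percentage losses would shrink it in tonnes. I cannot tell how large this loss is, and neither analyser standards nor eight sites would reveal it.

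So keep the spent iodide and washes, and measure their organic carbon with matrix-matched standards. Also analyse the bulk soil and floating fractions to check that each site's carbon balance closes. Do this from the first samples, since discarded liquid cannot be recovered.

For each site, multiply pellet mass by its carbon fraction and divide by the starting oven-dry soil mass. Multiply that by fine-earth bulk density in grams per cubic centimetre, sampled depth in centimetres, one minus the stone volume fraction, and 100 to obtain tonnes per hectare. Subtract the land-use means and calculate a Welch 95% interval with eight sites per group.

Give the trust that difference as carbon retained in the heavy fraction, alongside the same calculation with dissolved carbon added back. Some dissolved carbon will have come from plant debris, so these are bracketing cases for each stock. If the two differences agree, quote one figure, and otherwise report the range spanning both intervals.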